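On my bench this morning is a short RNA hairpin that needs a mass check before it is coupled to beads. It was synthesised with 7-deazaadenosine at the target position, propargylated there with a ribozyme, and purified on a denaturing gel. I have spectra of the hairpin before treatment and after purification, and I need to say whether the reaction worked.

I will look for a gain of 38.02 Da over the untreated hairpin. With ordinary adenosine propargylated at N3, I would expect +28 after the gel, because the ring opens and the +56 formamide deformylates to a clickable aminoimidazole that is hard to see at 260 nm. Methyl and allyl adducts do that only partly. But my target is 7-deazaadenosine, whose propargyl adduct stays at +38. Simple addition is right here, so if that peak dominates, I will report success and pass the hairpin on for coupling.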